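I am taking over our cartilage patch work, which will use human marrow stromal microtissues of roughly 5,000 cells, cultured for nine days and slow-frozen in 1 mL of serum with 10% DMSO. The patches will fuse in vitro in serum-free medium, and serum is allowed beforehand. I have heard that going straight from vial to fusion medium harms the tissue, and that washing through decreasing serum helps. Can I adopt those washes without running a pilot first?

Yes, they work for just this kind of tissue. Direct transfer kills the outermost cells despite fairly high total viability, and enduring glycosaminoglycan-poor seams follow, most plausibly from those cells being sealed in. Washing gives nearly full viability and better staining, though my patches may look slightly paler than fresh ones and early metabolism often lags. Working at 37 °C, I will wash each vial in 10 mL of DMSO-free 90% serum, soak five minutes apiece in 50% and 10%, and finish serum-free, starting with my first batch.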